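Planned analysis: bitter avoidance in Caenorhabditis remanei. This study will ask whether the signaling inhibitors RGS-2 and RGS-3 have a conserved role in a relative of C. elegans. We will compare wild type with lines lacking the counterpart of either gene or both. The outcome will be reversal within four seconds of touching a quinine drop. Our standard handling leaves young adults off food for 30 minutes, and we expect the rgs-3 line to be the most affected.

We will first establish whether one wait represents the phenotype. In C. elegans, either single mutant avoids strong quinine poorly at 10 minutes off food, but shows normal strong-dose avoidance and dilute-dose hypersensitivity by 30. The double requires about 45 to 60 minutes. If C. remanei shares this behavior, even matched controls could leave us with the wrong direction of effect.

Wild type and the rgs-3 line will receive strong quinine, dilute quinine or buffer at 10, 30 and 60 minutes, using at least 40 fresh animals per condition across three days. For each dose, we will calculate the mutant's reversal fraction minus wild type's, and estimate changes in that gap with confidence intervals.

A gap that emerges, disappears or changes sign beyond sampling noise will trigger testing of every line at both doses after 10, 30, 45 and 60 minutes. If both gaps are stable, that mutant will be reported at 30 minutes, with doses stated.

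A reviewer might ask, "What drives the shift, and does your plan rely on that?" One guess is that excessive signaling briefly silences sensory output. Our rule uses only measured behavior, so we will apply it whatever the mechanism.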